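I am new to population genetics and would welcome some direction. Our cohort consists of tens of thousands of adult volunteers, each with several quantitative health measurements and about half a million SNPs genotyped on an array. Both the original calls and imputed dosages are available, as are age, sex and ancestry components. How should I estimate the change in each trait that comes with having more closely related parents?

Make your predictor F_ROH, the proportion of each genome lying in runs of homozygosity longer than 1.5 Mb. Such runs expose the rare recessive variants thought to matter most. The convenient alternative, F_UNI, is blurred by common alleles that happen to match. Its slope gets multiplied by approximately var(F_ROH)/var(F_UNI), a bias that is strongest in outbred volunteers and persists at any sample size.

Work from the original autosomal calls, unpruned and one ancestry at a time, because these settings are not validated for imputed data. Exclude SNPs with minor allele frequency under 5%, and markers or people missing over 3% of calls. Then give PLINK these options:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

F_ROH equals total run kilobases over 3,000,000. Regress each trait on it, adjusting for age, sex and ten or more components. The slope times 0.0625 gives the effect for children of first cousins. Expect wide intervals.

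Experience elsewhere is mixed, so check each trait in a model containing both estimators, where F_ROH should take most of the effect.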